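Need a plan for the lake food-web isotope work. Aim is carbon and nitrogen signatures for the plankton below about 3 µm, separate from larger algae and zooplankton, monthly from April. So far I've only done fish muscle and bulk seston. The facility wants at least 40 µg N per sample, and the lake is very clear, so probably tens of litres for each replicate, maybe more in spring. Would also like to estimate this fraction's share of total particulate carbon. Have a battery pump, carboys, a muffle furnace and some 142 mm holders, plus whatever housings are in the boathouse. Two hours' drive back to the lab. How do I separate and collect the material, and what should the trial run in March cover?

Screen through 200 and 20 µm nylon, then pump gently through a 142 mm, 3 µm polycarbonate membrane, changing it when flow slows. Avoid fibrous cartridges in the boathouse housings, even pleated ones rated at 20 µm, since they can trap 1 µm cells, biasing the signature and lowering your carbon share.

Collect on GF/F filters combusted at 450 °C for four hours, starting with 20 L per replicate. Filter on site, transport on ice and dry at 50 °C. For the carbon share, also collect unfractionated water on GF/F, recording both volumes.

In March, try 5, 10 and 20 L, aiming for 80 µg N. Include procedural blanks, compare cell counts before and after each stage, and check whether carbonate needs removing. GF/F misses some bacteria, so try 0.3 µm glass fibre too. Ask how much filter fits the facility's capsules, since 47 mm discs may suit better.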